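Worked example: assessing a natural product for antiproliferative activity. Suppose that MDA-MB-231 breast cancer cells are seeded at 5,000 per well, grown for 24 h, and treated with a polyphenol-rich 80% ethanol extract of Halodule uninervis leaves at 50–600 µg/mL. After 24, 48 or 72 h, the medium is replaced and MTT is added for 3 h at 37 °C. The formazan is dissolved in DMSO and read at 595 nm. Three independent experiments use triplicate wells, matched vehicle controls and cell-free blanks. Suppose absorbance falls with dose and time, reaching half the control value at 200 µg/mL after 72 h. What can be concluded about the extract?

MTT was developed for cultured mammalian cells, and it assumes that only cells reduce the dye and that each reduces a similar amount. Your cells suit it, but polyphenols can reduce MTT directly. However, you replace the medium first, which removes most of the extract, and cell-free blanks containing extract would reveal residue on the plastic. Any remaining chemical reduction or pigment would add absorbance, so it would understate inhibition and could not produce your decline.

The extract could also lower reduction per cell. To explain the whole result, it would have to halve that activity while leaving cell number untouched. Some contribution is possible, but an effect that deepens over three days more likely reflects fewer viable cells.

Seagrass also brings salt, but even if the extract were pure sodium chloride, 200 µg/mL would add only about 7 mOsm to roughly 300, which is negligible.

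You can conclude that the extract has dose- and time-dependent antiproliferative or cytotoxic activity against MDA-MB-231 cells in culture, with an MTT IC50 of about 200 µg/mL at 72 hours. That is modest potency for a crude extract. Cell counts and a death marker would separate arrest from killing, while cancer selectivity and the active constituents remain to be established.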